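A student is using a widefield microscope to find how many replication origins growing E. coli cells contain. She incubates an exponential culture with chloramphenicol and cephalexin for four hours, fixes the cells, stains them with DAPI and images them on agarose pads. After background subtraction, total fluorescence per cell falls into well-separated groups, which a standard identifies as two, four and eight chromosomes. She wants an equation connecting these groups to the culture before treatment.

Begin with one cell holding k origins when the drugs arrive. If it neither divides nor initiates again, and every fork finishes, it ends with k chromosomes. If its origins fire once more, it ends with 2k.

Let g(k) be the starting fraction of cells with k origins, and p(k) their chance of firing after treatment. The desired mean is O = Σ k·g(k), whereas the microscope measures

M = Σ k·g(k)·[1 + p(k)] = O + Σ k·g(k)·p(k).

The last term cannot be negative, so M is an upper bound on O. They are equal only when initiation stops promptly.

Although chloramphenicol halts protein synthesis within seconds in permeable cells, it leaves p larger than rifampicin does, possibly because continuing transcription helps origins fire. M can be roughly a quarter too high. Since doubling moves a cell from one expected brightness group to another, the images give no warning, and waiting longer cannot undo it.

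The student should therefore proceed as follows.

1. Split an exponential culture. Give one half rifampicin (300 µg/ml) and the other chloramphenicol (200 µg/ml), each together with cephalexin (36 µg/ml).
2. Incubate for about four hours, sampling until the brightness distributions stop changing.
3. Fix, stain and image both identically. Discrete groups, or a qPCR origin-to-terminus ratio near one, establish completion only.
4. Calculate Σ n·f(n) for each half, where f(n) is the fraction of cells with n chromosomes.
5. Report the rifampicin mean as the origin estimate, and label the other as chromosomes per cell after chloramphenicol runout.
6. Divide the chloramphenicol mean by the rifampicin mean to check the excess locally. Laboratories have had mixed results, and no universal correction exists.

Rifampicin itself is not proven to act instantly. It can also fail when the initiator DnaA is hyperactive or strongly overproduced, and such distributions should not be read as origin counts.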